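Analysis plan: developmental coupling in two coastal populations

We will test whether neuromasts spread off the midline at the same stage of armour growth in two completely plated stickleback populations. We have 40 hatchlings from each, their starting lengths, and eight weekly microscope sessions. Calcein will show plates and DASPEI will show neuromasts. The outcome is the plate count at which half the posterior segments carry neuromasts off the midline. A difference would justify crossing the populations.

Each fish will contribute neuromast data once. Restaining with DASPEI reportedly makes labelling unreliable, so weekly double staining could hide new neuromasts and push our estimate towards higher plate counts.

Within each population, eight individually housed fish will receive only calcein, weekly, at 0.2% for 10 minutes. Their progress will guide sampling of the other 32, at about four per week. Each sampled fish will receive calcein, followed one or two days later by 0.025% DASPEI for 15 minutes, and will be retired after imaging.

We will score every segment for calcification and for neuromasts that are absent, only on the midline, or off it. For each population, we will plot each fish's fraction of posterior segments with off-midline neuromasts against plate count and estimate the halfway point, resampling whole fish for confidence intervals. These curves describe populations and cannot establish cause.

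The staining warning is unquantified, and laboratories' results are mixed. Before relaxing this design, compare spare fish restained throughout the schedule with stage-matched siblings stained for the first time.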